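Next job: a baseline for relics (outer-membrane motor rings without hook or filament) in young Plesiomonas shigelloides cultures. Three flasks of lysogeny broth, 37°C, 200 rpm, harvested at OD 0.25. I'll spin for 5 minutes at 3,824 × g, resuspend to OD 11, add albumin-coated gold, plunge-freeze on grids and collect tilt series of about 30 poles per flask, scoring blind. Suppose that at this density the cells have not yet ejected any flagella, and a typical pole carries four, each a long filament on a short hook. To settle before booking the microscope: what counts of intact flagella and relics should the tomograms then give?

The expected counts follow from the number of flagella per pole, provided that preparation neither creates relics nor removes flagella. The main concern is therefore shear, since shaking, pelleting and resuspending to about 44 times the harvest density all pull on long filaments.

For shear to produce a relic, it would have to extract the hook and rod while leaving the outer-membrane rings in place. However, the rod passes through those rings and is anchored to the basal body beneath them, whereas the filament is exposed, micrometres long and takes nearly all the drag. Mechanical damage should therefore break the filament or its junction with the hook, leaving a motor with a hook and often a stub. That structure does not meet the definition of a relic. Even one false relic per ten poles would require clean extraction of 2.5% of flagella, which is unlikely after ordinary shaking and a brief, modest spin. Gentle resuspension should also keep filament breakage low.

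A second possibility is that motors under construction could be mistaken for relics, because growing cells must build new flagella. The outer rings normally assemble around an existing rod, however, so these intermediates should have a rod and inner-membrane components. Recording hookless but otherwise assembled motors separately, along with broken filaments and unreadable structures, should prevent appreciable confusion.

On the stated assumption, the tomograms should show about four intact flagella per typical flagellated pole and zero or very nearly zero relics. That is roughly 120 flagella per flask of 30 such poles, or 360 across the three flasks, with slightly fewer scored if some are broken or obscured. Here, intact means that motor, hook and filament are continuous within the field of view. The preparation is suitable for this baseline, and the microscope can be booked.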